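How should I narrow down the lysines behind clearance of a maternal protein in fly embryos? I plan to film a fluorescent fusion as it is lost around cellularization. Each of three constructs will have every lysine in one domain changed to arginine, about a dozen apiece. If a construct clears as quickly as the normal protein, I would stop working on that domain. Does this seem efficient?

A quick "this domain doesn't matter" could discard the very lysine you want. In Arabidopsis spore mother cells, histone H1.1 with a large folded-domain block of substitutions is cleared normally, yet one of those substitutions alone makes it persist. Whether fly proteins do this is unsettled, so allow for it. Treat any domain that clears as unresolved. Rank its lysines using existing ubiquitination data, even from another tissue, and mutate the best singly or in a set of about six. Film those beside wild type, scoring several lines blind, and split any set that persists.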